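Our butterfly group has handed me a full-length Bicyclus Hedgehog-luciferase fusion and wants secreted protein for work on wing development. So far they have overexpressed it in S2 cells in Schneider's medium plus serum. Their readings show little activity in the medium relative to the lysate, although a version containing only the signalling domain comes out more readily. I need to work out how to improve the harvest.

Serum is the only cholesterol source here, and insect cells cannot make their own. Hedgehog consumes cholesterol when it cleaves itself, so the poor release could reflect uncleaved precursor stuck inside. I will give both constructs water-dispersible cholesterol, at 4 µL of 250× stock per mL, for five days before induction and throughout expression. The evidence comes from fly Hedgehog, so I will check against unsupplemented wells. If supply was limiting, the cleaved share on lysate blots and full-length secretion should rise, while truncated protein secretion should not.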